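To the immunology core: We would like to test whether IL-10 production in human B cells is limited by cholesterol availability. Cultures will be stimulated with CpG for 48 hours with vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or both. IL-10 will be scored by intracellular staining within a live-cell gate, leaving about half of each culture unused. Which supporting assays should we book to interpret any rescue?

Reply: People usually ask first whether oxysterol toxicity leaves fewer cells to secrete cytokine, but scoring individual live cells takes cell number out of your readout.

Our concern is that one treatment is expected to compensate for another without interfering with it. If it does interfere, the cells may recover simply because they are no longer inhibited. For you, that would mean attributing IL-10 to the cholesterol you supplied, when the whole synthesis pathway, intermediates included, might have resumed.

There is reason to check. In activated human CD4+ T cells, adding soluble cholesterol with 25-HC restores SREBP-2 target expression instead of lowering it further. With no known mechanism, we can't say whether B cells will follow.

Please book qPCR for LDLR, HMGCS1, FDFT1 and DHCR7, and send the unused half of all four cultures, lysed at the time of staining. We will express each gene relative to that donor's vehicle. 25-HC alone should lower them. If they remain down in the rescued culture, cholesterol probably bypasses the block. If they recover, you can say that cholesterol counteracts 25-HC, but not that it was limiting.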